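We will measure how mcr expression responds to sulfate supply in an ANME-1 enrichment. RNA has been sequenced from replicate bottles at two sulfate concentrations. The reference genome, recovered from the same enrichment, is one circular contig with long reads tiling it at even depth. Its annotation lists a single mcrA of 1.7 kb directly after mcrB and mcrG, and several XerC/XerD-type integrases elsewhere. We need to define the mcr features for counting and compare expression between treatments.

Gene lists can undercount ANME-1 mcrA when a contig ends inside the operon copy and the remnant goes uncalled. What remains listed in that case is an isolated copy of about 1.4 kb, typically between integrases. Our reference is closed and supported by long reads, so it has no contig end at which a remnant could be lost. Its mcrA is also full length and in the operon. Xer-type proteins are common in archaea and do not by themselves suggest a duplicate. We will accept one mcrA and follow the standard workflow.

1. We will define mcrB, mcrG and mcrA from their annotated coordinates, with one counting feature per gene.

2. We will trim adapters and poor-quality bases, remove ribosomal RNA reads and confirm the strand orientation of each library.

3. Reads will be mapped to the reference together with the other genomes from the enrichment, so that transcripts from partner organisms are assigned to their own sources.

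4. We will count uniquely assigned fragments on the coding strand of every ANME-1 gene. Each bottle will be one biological replicate.

5. Counts will be normalized within the ANME-1 gene set, so that a change in the organism's share of the community is not mistaken for regulation. We will inspect sample clustering for labeling errors and batch effects.

6. We will fit a negative binomial model with sulfate treatment as the factor of interest, adding extraction batch if needed, and control the false discovery rate at 5%.

7. We will report log2 fold changes and confidence intervals for all three mcr genes and note whether they move together, as expected for an operon.

The methods section will describe a single intact mcrBGA operon. Results will be interpreted as changes in relative transcript abundance, since these data do not measure methane oxidation rates.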